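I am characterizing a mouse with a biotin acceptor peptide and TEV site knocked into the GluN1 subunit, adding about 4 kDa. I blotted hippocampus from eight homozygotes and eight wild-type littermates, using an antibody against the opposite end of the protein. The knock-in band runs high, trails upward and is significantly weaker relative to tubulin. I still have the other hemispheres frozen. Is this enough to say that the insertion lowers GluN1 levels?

It is not enough yet. Your statistics show a difference in signal, but a few kilodaltons of tag can smear a band and reduce its signal without any protein being lost. A distant epitope and matched tubulin do not guarantee equal detection. Use the frozen tissue to compare the genotypes with the tag removed.

1. Homogenize without heating, SDS or cysteine-alkylating inhibitors.
2. Set up a TEV tube and a mock tube for every mouse, including wild types.
3. Pilot one hour at 30°C, pH 8 and 1 mM DTT, with TEV at one fiftieth of the protein mass. Digest further until GluN1 has no detectable tag and forms one band near wild type.
4. Denature, blot the four conditions together with your current antibody, and normalize the full band regions to tubulin.
5. Compute mean knock-in over mean wild type for each treatment, with confidence intervals across animals. Verify that digestion has not altered wild-type signal.

Base your claim on the cleaved ratio. Recovery to about one means the deficit arose in detection, while a ratio that stays low supports a real reduction. This artifact rests on evidence from a single protein, so either outcome is possible. Confirm yours by immunostaining for native GluN1.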